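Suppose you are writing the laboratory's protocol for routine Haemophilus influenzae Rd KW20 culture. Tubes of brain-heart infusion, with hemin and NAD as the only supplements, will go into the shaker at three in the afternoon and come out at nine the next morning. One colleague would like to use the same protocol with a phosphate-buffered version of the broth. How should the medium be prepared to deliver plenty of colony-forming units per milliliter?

Begin with what the morning count represents: live cells equal the inoculum, plus cells gained by division, minus cells that have died. Choosing neutral broth because it supports growth overlooks the last term. Optical density overlooks it too, since dead cells still scatter light.

Next, consider that the pH you set is only a starting value. Rd KW20 acidifies its broth overnight, and it can begin growing at pH 9.0. There is therefore room to start high and let the culture bring the pH down. Over your 18 hours, that start yields roughly four times the live cells of pH 7.5, while an acidic start does worse than either. Most likely the added base spares cells by taking up acidic waste, though growth that comes later or lasts longer might explain the difference.

This leads to the following procedure.

1. Autoclave the broth and let it cool.
2. Titrate it to pH 9.0 with 1 M NaOH and filter-sterilize it. This is a practical target, and the true optimum may differ.
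3. Add hemin to 10 µg/ml and NAD to 2 µg/ml just before use, because alkali degrades NAD.
4. Keep ornithine out. At 50 mM it leaves no detectable live wild-type cells from either pH 7.5 or 9.0, a loss that requires potE-speF.
5. As a workable setup, dilute log-phase stock 1:25 into 5 ml and shake at 250 rpm and 37 °C for 18 hours.
6. Plate dilutions and calculate CFU/ml as colonies × dilution factor / milliliters plated.

Extra buffer changes how far the pH moves, so your colleague needs a check. On three separate days, they should inoculate their broth equally at pH 7.5 and 9.0, measuring counts and pH in early stationary phase and at harvest. If pH 9.0 consistently wins at harvest and suits their assay, they should adopt it. Otherwise, they should stay near neutral and collect earlier if counts drop overnight. For the ordinary broth, write pH 9.0 into the protocol.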